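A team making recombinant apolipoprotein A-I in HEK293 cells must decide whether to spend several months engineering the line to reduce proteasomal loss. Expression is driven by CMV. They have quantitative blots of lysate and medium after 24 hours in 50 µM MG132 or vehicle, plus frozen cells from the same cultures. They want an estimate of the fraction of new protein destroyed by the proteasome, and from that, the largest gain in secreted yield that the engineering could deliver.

The yield forecast depends on separating protein rescued from protein never made.

1. Let m be mRNA abundance, and let t, d and s be the rate constants for translation, degradation and secretion. Cellular protein follows dP/dτ = t × m − (d + s)P, where τ is time. At steady state, P = t × m/(d + s).

2. Suppose complete proteasome inhibition lowers d to d′. The fraction of new protein normally lost to the proteasome is f = (d − d′)/(d + s).

3. Let R and M be the treated-to-vehicle ratios of cellular protein and mRNA. If t and s are unchanged, R = M(d + s)/(d′ + s) = M/(1 − f).

4. Rearranging gives f = 1 − M/R. Secretion proceeds at sP, so removing proteasomal loss at normal synthesis would multiply yield by at most 1/(1 − f) = R/M.

5. The obvious calculation takes R as the gain, which assumes M = 1. However, long, high-dose MG132 can lower a CMV-driven transcript and reduce protein severalfold in cells and medium. Algebraically, f = 0.5 and M = 0.2 give R = 0.4. The team would abandon a possible doubling of yield.

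6. Measure M by construct-specific RT-qPCR as 2^(−ΔΔCt), using DNase, controls without reverse transcriptase, and references verified at equal RNA input. Evidence for transcript loss is narrow, so its direction must be checked in this line.

7. If mRNA and protein both fell, do not budget from R/M. Stressed cells may also have altered translation or secretion and may be far from steady state.

8. Instead, pilot 1–10 µM for 2–8 hours, requiring polyubiquitin accumulation with preserved mRNA and viability. Run a short pulse-chase, recovering lysate, pellet and medium. Estimate f as the fraction of label lost with vehicle minus the fraction lost with inhibitor, once the labeled protein has largely cleared the cells. Confirm with epoxomicin, and base the decision on 1/(1 − f), remembering that incomplete inhibition understates f and that rescued protein may not be secreted.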